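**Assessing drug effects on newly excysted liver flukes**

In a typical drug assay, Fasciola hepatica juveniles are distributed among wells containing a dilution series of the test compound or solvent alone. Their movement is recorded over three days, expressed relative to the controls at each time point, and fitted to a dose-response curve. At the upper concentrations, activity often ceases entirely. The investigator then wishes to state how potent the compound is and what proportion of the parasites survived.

The curve answers only the first question, and its midpoint should be labelled a motility IC50. Paralysed juveniles may remain alive for days at concentrations around a thousandfold higher, while a less potent compound may kill outright. Counting still flukes as dead can therefore greatly exaggerate killing.

Survival requires its own measurement. Directly after the last recording, rinse the same parasites three times in phosphate-buffered saline at 37°C. Incubate them with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness, and image both channels. Green alone indicates viability, red alone indicates death, and ambiguous individuals are tallied separately. Solvent controls must be green, and susceptible flukes given 40 µM triclabendazole for 72 hours should be red. Percentage viability is 100 × viable / examined, reported with counts and replicates for each dose.

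Without such a test, survival is "not determined" and the term "flukicidal" is unjustified. Viable staining does not itself establish that a fluke can recover or infect.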